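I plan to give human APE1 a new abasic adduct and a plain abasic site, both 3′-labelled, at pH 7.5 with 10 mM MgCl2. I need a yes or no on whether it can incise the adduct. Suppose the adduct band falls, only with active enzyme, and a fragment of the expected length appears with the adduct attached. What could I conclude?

Contaminating plain sites can't explain that result, because their product would carry no adduct. You are also testing unlike substrates under conditions developed for one, which can make the newcomer look worse than it is. A peptide-thiazolidine adduct, for instance, barely reacts in your buffer, yet is cut at pH 6.8 with 0.1 mM MgCl2.

For that handicap to mislead you, though, your conclusion would have to rest on absent cutting or on relative speed. Yours rests on a product that is there. Another buffer might give more of it, but couldn't turn your yes into a no. Run the assay as planned and, given that result, report that APE1 incises the adduct in this buffer.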